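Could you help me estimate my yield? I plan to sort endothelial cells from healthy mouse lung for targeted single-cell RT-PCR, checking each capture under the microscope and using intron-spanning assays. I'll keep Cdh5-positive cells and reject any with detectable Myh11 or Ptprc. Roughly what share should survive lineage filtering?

Empty or doubly occupied chambers are the usual concern, but your inspection lets you remove the visible ones beforehand.

An outright ban on a marker does give me pause, since such bans can eliminate a whole class of real cells. For that to happen, the wanted cells must commonly carry the forbidden transcript. In mouse aorta they can: weak Myh11 may appear throughout the endothelium, so it must be judged against smooth muscle levels, with identity confirmed by other genes from both lineages.

Your cells come from lung, however, where strict Myh11 exclusion is known to work. Expect roughly four in five sorted cells to pass. Keep the filter as written, and profile about 125 good single cells for every hundred you need.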